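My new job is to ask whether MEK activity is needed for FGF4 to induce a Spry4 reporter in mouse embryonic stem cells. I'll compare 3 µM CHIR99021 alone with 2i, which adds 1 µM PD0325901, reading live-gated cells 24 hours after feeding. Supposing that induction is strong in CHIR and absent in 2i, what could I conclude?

Dead cells could mimic a lost signal, but the gate excludes them.

I'm using a drug as an off switch, and switches leak. A repressed DNA-moving enzyme can still doom a bacterial culture, probably through stray expression. In 2i, CHIR can revive ERK phosphorylation after about eight hours, preserving responses that PD alone in serum/LIF abolishes. Reports conflict, so a claim of independence would need a phospho-ERK time course.

However, that error requires a response that survives, and mine would have vanished. ERK might well return, but evidently too weakly or too late to support induction. Since the media differ only in PD, I could conclude that induction depends on MEK activity under these conditions. I'll run the comparison as planned.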